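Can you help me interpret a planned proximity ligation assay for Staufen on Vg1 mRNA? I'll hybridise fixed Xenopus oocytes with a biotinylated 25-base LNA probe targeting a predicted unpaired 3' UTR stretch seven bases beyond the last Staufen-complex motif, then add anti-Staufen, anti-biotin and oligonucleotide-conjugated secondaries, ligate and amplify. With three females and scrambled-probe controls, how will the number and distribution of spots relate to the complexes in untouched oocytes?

My first question is whether the probe and Staufen can occupy the RNA together. Seven bases provide only a few nanometres of clearance, and LNA binds tightly. But the target is outside the motifs and predicted to be unpaired, so hybridisation needn't open the structure Staufen recognises. Fixation also comes first, and I'm assuming ordinary aldehyde crosslinking, which holds the protein in place and prevents recruitment to the new duplex. Some targets may be masked, but losing most would require the complex to cover much of the adjacent 25 bases, which I have little reason to expect.

Next I wonder about endogenous biotin in yolk and mitochondria. It could bind anti-biotin, but would yield a spot only with a Staufen antibody within a few tens of nanometres. The scrambled probe captures that background, provided I compare matching regions and stages.

Then there is counting efficiency. Each spot needs successful hybridisation, antibody binding, ligation and amplification, so many complexes will be missed. Vg1 RNA also packs into granules, where several complexes can merge into one spot. That substantially affects absolute numbers and may flatten the strongest enrichment, but shouldn't relocate it.

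I would expect spots above background to reflect where Staufen was associated with Vg1 mRNA at fixation, with enrichment in the vegetal cytoplasm during transport and towards the vegetal cortex later. In sections or equally accessible regions, the counts are a useful relative measure, well below the true number of complexes. They show proximity rather than direct binding, and I would keep the probe where it is.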